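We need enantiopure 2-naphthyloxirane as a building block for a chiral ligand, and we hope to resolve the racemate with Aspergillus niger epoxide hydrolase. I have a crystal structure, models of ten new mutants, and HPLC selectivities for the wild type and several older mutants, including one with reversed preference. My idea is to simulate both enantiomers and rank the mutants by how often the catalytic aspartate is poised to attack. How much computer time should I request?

The naphthyl group sits directly on an epoxide carbon. Such a large, conjugating substituent can clash with the pocket or gain stabilization only as the new bond forms. Classical simulations stop short of that point, so even well-sampled counts may pick the wrong enantiomer. Request time for DFT transition states instead.

Build clusters of 300–350 atoms covering the substrate, aspartate, other catalytic residues and pocket lining. Set protonation from the mechanism, cap with hydrogens and anchor selected edge atoms. For each enantiomer, optimize the bound reactant and the transition states at both carbons with B3LYP-D3(BJ)/6-31G(d,p), trying several naphthyl orientations. Compute frequencies, zero-point energies and SMD solvation (dielectric 4) at that level, and add both corrections to 6-311+G(2d,2p) energies.

Subtract the lowest transition-state energy of the enantiomer you want hydrolysed from that of the one you want left. Look for a large positive gap and a modest barrier.

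Support for this approach is narrow, and your enzyme also has an ester hydrolysis step, so first confirm that it reproduces the wild type and your reversed mutant. Expect errors of several kJ/mol.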